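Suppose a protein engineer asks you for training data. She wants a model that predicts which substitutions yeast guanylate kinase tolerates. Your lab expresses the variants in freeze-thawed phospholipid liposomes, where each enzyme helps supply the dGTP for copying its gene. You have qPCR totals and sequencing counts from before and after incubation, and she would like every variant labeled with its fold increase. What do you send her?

Send nothing yet, because her model could learn that harmful substitutions are tolerated. Nucleotides can apparently cross these membranes, charge and all, letting dead variants replicate on their neighbors' output.

So package a working gene and a dead gene separately. Incubate them apart, and also together, mixing equally after thawing, with DNase outside. Divide the dead gene's amplification together by its amplification apart. A value reproducibly above one signals cross-feeding.

Do this with your present membrane and with 30 mol% cholesterol, a reasonable first guess that tightens packing without sealing completely. If cholesterol separates the genotypes better, regenerate her data with it.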